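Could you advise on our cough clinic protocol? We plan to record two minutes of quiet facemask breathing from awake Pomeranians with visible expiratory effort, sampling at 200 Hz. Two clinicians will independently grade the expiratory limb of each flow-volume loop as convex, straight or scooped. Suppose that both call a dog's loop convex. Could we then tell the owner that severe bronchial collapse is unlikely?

Your graders will both be looking at a picture that leaves out duration. When a rate is drawn against the quantity delivered, any stretch that delivers little is crowded into a corner, and agreement between observers cannot bring it back.

For your patients, that stretch may be most of expiration. The brisk opening rush fills the loop and can look perfectly ordinary, so you could reassure the owner of a badly affected dog.

In awake dogs, severe collapse can produce fast emptying and then a long trickle, without any scoop. Take five to ten steady breaths and plot flow against time. Find the fraction of expiration spent, after the peak, below 25% of peak flow. Also plot the volume still to be exhaled against time, and divide its area by tidal volume times expiratory time. Provisionally flag a median fraction above 0.14 or an area of 31% or less, once you have excluded a mask leak or resting pause. Normal values won't exclude collapse, and the evidence is thin, so validate these cutoffs against blinded bronchoscopy in your clinic.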